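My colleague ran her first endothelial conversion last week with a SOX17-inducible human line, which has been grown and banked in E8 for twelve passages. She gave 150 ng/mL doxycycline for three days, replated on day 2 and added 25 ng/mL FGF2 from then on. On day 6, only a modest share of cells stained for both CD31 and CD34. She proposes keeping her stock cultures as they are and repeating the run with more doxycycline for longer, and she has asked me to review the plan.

Her plan is sound. Disappointing purity can originate before induction when cells have been maintained in an albumin-containing medium such as mTeSR1, and in that case several passages in E8 should come before any dose increase. Her line has already spent twelve passages in E8, so that cause is absent. Her doxycycline exposure was both low and short, and either can reduce conversion. She should correct the induction as proposed.

1. She can start from her current culture. If she needs a fresh vial, she should thaw it into E8 with Y-27632 overnight and let it recover.
2. On day 0, she should change to Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline. Keeping doxycycline present for five days will give an adequate exposure.
3. On day 2, she should again dissociate the cells and replate them at lower density, since this strongly promotes conversion.
4. She should supply FGF2 from day 2 through harvest. Her 25 ng/mL is already around the plateau, and VEGF or EGF would be a poor substitute.
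5. She should include one control without doxycycline and another without FGF2, to show that conversion depends on both.
6. On days 5–8, she should measure CD31/CD34 co-staining and VE-cadherin, then choose her harvest day from those readings. CD31 is essential to the panel because partly converted cells can display the other two markers without it.
7. If she wants to expand the product, she should move it into EGM-2 with SB431542. A fall in CD34 is expected as the cells mature, while CD31 and VE-cadherin should persist.
8. She should confirm function through acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

She can begin the repeat as soon as her next plate is ready.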